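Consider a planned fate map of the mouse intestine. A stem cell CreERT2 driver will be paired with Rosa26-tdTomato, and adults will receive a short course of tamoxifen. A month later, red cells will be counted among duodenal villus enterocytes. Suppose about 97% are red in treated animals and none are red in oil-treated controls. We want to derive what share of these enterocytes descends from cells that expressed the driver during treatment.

Begin by asking how much room the unlabeled cells leave for error.

Let L be the true share of enterocytes in the lineage. A descendant is counted only if its reporter recombined, is expressed and is detected. Call the combined probability p. With no leak, the observed share is F = L × p.

Because neither p nor L can exceed 1, it follows that F ≤ L ≤ 1.

When F is near zero, this interval says almost nothing, and the reporter can matter enormously. In embryonic lungs traced with Wnt2-CreERT2 from E8.5, for instance, R26R-EYFP typically marks upwards of ten times as many cells as mTmG. An apparently empty compartment therefore needs a closer search and a reporter comparison before it is excluded.

Here, however, F is 0.97 and the controls are blank, so L lies between 0.97 and 1. Even a perfect reporter could add only three percentage points, whatever accounts for the unlabeled remainder. Use tdTomato alone, count as planned, and conclude that nearly all these enterocytes belong to the lineage.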